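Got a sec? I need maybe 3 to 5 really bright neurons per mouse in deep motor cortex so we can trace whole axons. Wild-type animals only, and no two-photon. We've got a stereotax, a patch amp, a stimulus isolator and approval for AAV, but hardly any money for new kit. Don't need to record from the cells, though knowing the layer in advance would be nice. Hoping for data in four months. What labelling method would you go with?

I'd use very dilute AAV-Cre with a concentrated Cre-dependent reporter, so few cells switch on but each is bright.

1. Mix AAV-hSyn-Cre with AAV-CAG-FLEX-GFP, keeping the reporter at about 5 × 10¹² vg/ml.
2. Pilot Cre dilutions of 1:10,000, 1:50,000 and 1:250,000 from a roughly 10¹³ vg/ml stock, two mice each, plus a reporter-only control for leak. Dilute in PBS with 0.001% Pluronic F-68 to limit sticking.
3. Inject 30 to 50 nl, about 700 to 900 µm below the pia for layer 5. Confirm the layer histologically.
4. Count cells at three weeks, then inject your cohort, wait four to six weeks and immunostain for GFP.

Counts will vary, so inject spare mice. If you need tighter control of number and depth, your rig could do blind juxtacellular plasmid electroporation, but learning it could take half your time. If you try it, use potassium gluconate internal solution in the pipette, since saline or ACSF can leave cells unlabelled despite good contacts.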